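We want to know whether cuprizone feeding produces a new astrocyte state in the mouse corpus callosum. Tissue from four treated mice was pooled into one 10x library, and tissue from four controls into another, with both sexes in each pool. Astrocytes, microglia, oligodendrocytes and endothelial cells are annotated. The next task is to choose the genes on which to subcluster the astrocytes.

Consider how a count arises. It reflects the cell's expression and whatever happened to its library during preparation and alignment. For one gene, approximately:

observed log2 fold change = response of that cell type + library effect

With one library per diet, astrocytes alone cannot separate these terms. However, every cell type shares the library, whereas biological responses often differ among types. A shift repeated in unrelated cells therefore points toward the second term.

Nothing in this argument requires a suspicious gene name. The protein-coding genes Cmss1 and Cdk8 can rise throughout one library, pass mitochondrial and ribosomal filters, and survive ambient RNA correction. PCA then treats them as biology. The procedure follows.

1. List the usual mitochondrial, ribosomal, sex and dissociation genes. Add Cmss1, Cdk8, Gm42418 and Malat1, checking the symbols in your annotation.
2. Before subsetting, compare libraries within each major cell type. Flag genes moving in the same direction in all types, starting at an absolute log2 fold change above 1.
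3. Add scattered, unrelated hits to the list. Retain coherent programs, such as an interferon response, because biology can also be shared.
4. Select 3,000 variable astrocyte genes, remove those listed, and use the top 2,000 remaining for scaling and PCA. Keep all counts.
5. Cluster with and without the exclusions, comparing loadings, markers and library composition. A real state should retain coherent markers. Distrust the same suspects in differential expression.
6. Use Xist and Y-linked counts to confirm that diet-specific clusters contain both sexes. A single-sex cluster whose stress markers recur in another cell type may represent one animal. Report any cells you remove.

The evidence for the named genes is observational, and step 2 shows whether they shift in your data. Since a diet can affect every cell type, only replicate libraries firmly separate the two terms.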